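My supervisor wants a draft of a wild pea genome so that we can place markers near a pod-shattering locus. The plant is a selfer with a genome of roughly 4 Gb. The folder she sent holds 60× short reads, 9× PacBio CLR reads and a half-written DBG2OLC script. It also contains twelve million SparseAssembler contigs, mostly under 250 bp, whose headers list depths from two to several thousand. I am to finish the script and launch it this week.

Depths in the thousands catch my eye. Those contigs are almost certainly repeat families squeezed into single sequences. DBG2OLC treats shared contigs as evidence that long reads overlap, so these would tie together reads from different chromosomes. The contigs at depth two are probably errors, and the mass of little fragments will anchor poorly.

The script needs a selection step at the top. I will graph each contig's depth against its length and locate the stripe formed by the longest ones. That is single-copy sequence. Anything below half or above 1.5 times its central depth goes, as does anything of 300 bp or less, with limits refined from the graph.

Only a minority will survive, possibly holding little more than half the bases. Even so, the draft can come out larger and in longer pieces, since overlaps are less confused and the long reads supply what lies between anchors.

I cannot assume that benefit in pea. I will queue a matching job with all twelve million, use `LD 0` in both, and compare N50, total length, BUSCO and read mapping.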